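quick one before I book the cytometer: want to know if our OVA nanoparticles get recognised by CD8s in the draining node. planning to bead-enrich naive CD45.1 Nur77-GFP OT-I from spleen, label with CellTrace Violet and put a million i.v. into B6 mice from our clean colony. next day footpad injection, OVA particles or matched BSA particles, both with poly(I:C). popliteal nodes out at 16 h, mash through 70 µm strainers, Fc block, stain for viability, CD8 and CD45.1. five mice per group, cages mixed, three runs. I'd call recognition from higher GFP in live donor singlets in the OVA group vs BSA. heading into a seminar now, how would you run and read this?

Nur77-GFP responds to T cell receptor signalling and very little to inflammatory cytokines, so poly(I:C) is unlikely to fake recognition. Any such effect, along with baseline GFP from self-peptide, is shared by your BSA group. CellTrace Violet spillover is also matched, and 16 hours is long enough for GFP to accumulate but too early for division to dilute it. Antigen released during processing is no real worry either, because new GFP takes hours to appear.

The bigger issue is which cells reach the cytometer. At 16 hours, OT-I cells that have found antigen are likely to be in stable, adhesive contacts with dendritic cells. Mashing releases free lymphocytes well, but recovers dendritic cells and their attached partners poorly. Those clusters can stay on the strainer with the stroma, and conjugates that get through are then removed by your singlet gate. This loss selectively affects responding cells in the OVA group, so the BSA control cannot correct it.

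You could therefore end up measuring mostly unengaged cells and recent arrivals, with fewer donor events and only a small GFP shift despite real recognition. With abundant antigen, enough bright cells would probably escape to give a valid positive. With modest presentation from a new particle, a flat result could mislead you.

I would book it with one change: digest the nodes from both groups briefly with collagenase and DNase, roughly 20 to 30 minutes at 37 °C, finishing with EDTA and pipetting to separate conjugates before straining. Higher GFP in live donor singlets would then make me confident that OT-I cells recognised OVA delivered by your preparation. A flat result with fewer donor cells in the OVA nodes would still risk being a recovery failure. I am fairly sure mashing biases against responders, though less sure by how much.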